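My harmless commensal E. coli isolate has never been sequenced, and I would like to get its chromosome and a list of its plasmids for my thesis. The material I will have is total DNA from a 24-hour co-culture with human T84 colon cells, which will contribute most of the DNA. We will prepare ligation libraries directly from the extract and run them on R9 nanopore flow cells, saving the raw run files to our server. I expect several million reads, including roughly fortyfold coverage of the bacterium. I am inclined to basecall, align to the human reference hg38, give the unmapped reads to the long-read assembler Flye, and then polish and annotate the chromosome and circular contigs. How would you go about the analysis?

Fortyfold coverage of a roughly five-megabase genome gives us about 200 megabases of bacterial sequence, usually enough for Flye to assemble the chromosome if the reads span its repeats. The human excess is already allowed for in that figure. But how much of what survives subtraction will actually be bacterial? We start with millions of human reads, and hg38 represents satellite repeats poorly. Even a few percent left unmapped could rival our bacterial reads. Those repeats could close into false circles, and we have no known genome to check them against.

We would do better to select on something our bacterium possesses. E. coli normally methylates the adenine of GATC using Dam, human cells do not, and our unamplified libraries preserve the difference. It also methylates cytosine through Dcm. Reasoning cannot tell us which mark reads out better; it took experiment to find that Dam calls tend to hold up without a reference while Dcm calls do not, and that evidence is narrow.

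We should basecall with a 6-methyladenine model, remove human alignments, and assemble only Dam-positive reads before polishing and annotating. We should set the cutoff using human reads as negatives, and inspect discarded reads for small plasmids. This will probably recover the chromosome and genuine plasmids, although the smallest could escape us.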